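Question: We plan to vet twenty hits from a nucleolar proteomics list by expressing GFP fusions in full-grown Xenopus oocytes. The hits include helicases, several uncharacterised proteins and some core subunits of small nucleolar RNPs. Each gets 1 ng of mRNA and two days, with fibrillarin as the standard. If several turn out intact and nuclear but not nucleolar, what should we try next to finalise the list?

Best answer: Your two methods ask different questions. Proteomics finds what is already in a structure, whereas a fresh fusion shows what can be added to it now. These can disagree most for the steadiest members, since a molecule that rarely leaves rarely opens a slot for its labelled twin.

Oocyte nucleoli are complete before you inject, so your screen may favour mobile proteins and reject firmly built-in ones. The RNP core subunits are the likeliest casualties, and you could strike off true residents as contaminants. A good fibrillarin signal won't protect you from that.

The box H/ACA proteins show the danger. Tagged Gar1 and Nhp2 collect in oocyte nucleoli, but their partners dyskerin and Nop10 don't to any detectable extent, probably because their binding sites are full and slow to empty. In embryos, dyskerin collects there as it should. Whether your other hits would do so has to be tested.

Mark the negatives as unresolved, and don't bother raising the dose. Inject the same mRNAs into two-cell embryos, beginning at 100–500 pg, with dyskerin as a positive control. Image about a day later, once gastrulation is over, and keep any hit whose background-subtracted signal is clearly higher in nucleoli than in nucleoplasm.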